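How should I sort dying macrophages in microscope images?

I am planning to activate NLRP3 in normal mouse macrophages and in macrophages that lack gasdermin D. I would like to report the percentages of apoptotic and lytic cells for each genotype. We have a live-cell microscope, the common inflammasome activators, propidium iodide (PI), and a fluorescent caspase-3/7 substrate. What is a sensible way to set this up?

Best answer: Most people add nigericin and count swollen cells as lytic, but that can hide enough apoptosis to reverse the conclusion. Without gasdermin D, nigericin-treated macrophages may look necrotic even with apoptotic caspases running. The ionophore's osmotic action is the suspected reason.

Choose 5 mM ATP when appearance matters. Give 100 ng/mL LPS for three hours beforehand, with the substrate and 0.1 µg/mL PI present for the last two. Photograph before ATP, immediately afterward, and every few minutes until past two hours.

Pyroptosis also lights up the substrate, so calculate a lag for every cell: PI onset minus substrate onset. Your normal macrophages show which lags count as simultaneous. Cells that shrink and fragment with a clearly longer lag are apoptotic, regardless of later leakage. Cells that swell with simultaneous signals are primarily lytic. Report mismatches separately.

ATP itself causes temporary blebbing, so leave that unscored and include ATP wells with an NLRP3 inhibitor. Not every lab sees the same trigger difference, so try both on your cells first.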